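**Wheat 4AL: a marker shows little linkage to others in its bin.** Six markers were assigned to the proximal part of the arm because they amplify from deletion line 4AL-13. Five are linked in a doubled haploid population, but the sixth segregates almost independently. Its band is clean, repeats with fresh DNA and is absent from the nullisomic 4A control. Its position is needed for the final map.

Score all six markers on at least two independent lines with more distal breakpoints, including one just beyond that of 4AL-13. Accept a marker as proximal only if those lines retain it too. Although described as terminal, 4AL-13 carries a subtelomeric fragment that banding misses, so some distal markers amplify from it every time. If less deleted lines lack your marker, place it using the rest of the series. Testing a larger deletion cannot resolve this. Let patterns across many markers establish each line's content and order, treating published fraction lengths as provisional.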